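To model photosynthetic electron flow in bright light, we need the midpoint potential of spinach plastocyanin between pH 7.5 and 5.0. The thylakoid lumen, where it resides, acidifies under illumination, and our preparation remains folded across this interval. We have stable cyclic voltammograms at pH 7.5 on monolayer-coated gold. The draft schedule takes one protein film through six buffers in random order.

Sharing one film means that every reading after the most acidic buffer assumes the exposure was reversible. Adsorbed proteins can be lastingly inactivated by acidity they ordinarily withstand, and this pairing is untested.

We will instead secure the pH 7.5 data, then work gradually downward with newly coated electrodes for each buffer. Back at 7.5, we will compare the fraction of baseline-corrected peak area retained with that of films transferred only at 7.5. Excess loss defines this coating's limit, and collapsed waves will contribute no potentials to the model.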